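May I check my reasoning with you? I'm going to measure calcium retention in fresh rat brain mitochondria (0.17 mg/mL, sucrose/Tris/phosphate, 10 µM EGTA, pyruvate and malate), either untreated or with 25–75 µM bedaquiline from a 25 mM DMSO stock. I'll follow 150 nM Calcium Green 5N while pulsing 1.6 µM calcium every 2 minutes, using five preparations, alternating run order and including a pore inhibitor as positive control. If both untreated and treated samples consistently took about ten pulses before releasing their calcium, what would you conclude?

Let's suppose we reported no effect and were wrong, even though the pore inhibitor worked. Could DMSO have hidden something? We're adding 0.1–0.3%, which mitochondria generally tolerate well. It would also have to cancel the drug's effect across the dose range, which is unlikely. Matching solvent in the untreated samples would settle that cheaply.

Next we check where the calcium goes. Ten pulses supply 16 µM, or about 94 nmol/mg, but EGTA can hold up to 10 µM, less whatever contaminating calcium already occupies it. The mitochondria might therefore take up as little as 35 nmol/mg, about four pulses' worth. That offset is the same in both arms, so equal pulse counts still mean equal capacity. It does coarsen our resolution: one pulse could represent a quarter of the true capacity. A 50% change should still show as about two pulses or more.

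Finally, could the drug have failed to arrive? The positive control can't tell us, and bedaquiline is poorly soluble in water. However, we're supplying roughly 150–440 nmol/mg of a very lipophilic compound directly to membranes, so even with considerable losses they should be well exposed.

Provided we see uptake between pulses and the inhibitor clearly delays release, we'd conclude that bedaquiline at a nominal 25–75 µM has no appreciable effect on calcium retention, or on susceptibility to calcium-induced pore opening, in these brain mitochondria under these conditions. We'd correct absolute capacities for EGTA and state that changes smaller than about one pulse, roughly 9 nmol/mg, remain unresolved.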